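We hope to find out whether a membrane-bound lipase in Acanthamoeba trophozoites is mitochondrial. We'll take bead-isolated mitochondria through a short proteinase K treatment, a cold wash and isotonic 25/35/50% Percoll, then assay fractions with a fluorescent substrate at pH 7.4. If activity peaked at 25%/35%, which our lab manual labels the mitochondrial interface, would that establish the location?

Best answer: You would be identifying a fraction by its address, using a map that may predate your treatment. Stripping proteins from a surface can uncouple structures that normally migrate together. The denser partner moves down, and the lighter one may remain at the old address.

For you, the dense partner is the mitochondrion, and the light one is probably adhering membrane from other organelles. A lipase in that membrane could peak exactly where you propose, and you would call it mitochondrial when it had actually parted company with the mitochondria.

Your manual's label holds for untreated Acanthamoeba mitochondria, with or without beads. Following proteinase K, their main band is at 35%/50%, and both membranes survive. An upper peak would thus count against your assignment, if anything. Run digested and undigested portions side by side, take about 2 mL from both interfaces of each, and measure the lipase alongside a matrix marker, such as citrate synthase, and markers for other organelles. Confirm integrity by protease protection. A lipase sheltered inside mitochondria should follow the matrix marker downward after digestion.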